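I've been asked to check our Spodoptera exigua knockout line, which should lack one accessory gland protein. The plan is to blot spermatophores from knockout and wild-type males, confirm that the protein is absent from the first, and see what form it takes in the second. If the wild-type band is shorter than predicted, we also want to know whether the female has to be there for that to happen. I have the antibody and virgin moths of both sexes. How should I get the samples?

Dissected spermatophores have formed against female tissue, so they can't answer the second question. I'll gently remove each female five minutes after coupling starts and keep the male alive, because in this species he completes his spermatophore outside her. Once it's finished, I'll collect it. The seminal protein PBP4 is still cleaved in such spermatophores, probably by a male protease, so I mustn't assume my protein stays whole. For both genotypes, I'll blot these samples beside virgin male accessory glands, which show the protein before transfer.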